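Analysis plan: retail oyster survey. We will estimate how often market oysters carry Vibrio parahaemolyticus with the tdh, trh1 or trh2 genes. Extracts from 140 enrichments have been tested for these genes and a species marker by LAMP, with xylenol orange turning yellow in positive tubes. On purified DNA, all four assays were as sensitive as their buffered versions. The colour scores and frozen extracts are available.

Yellow appears only when amplification drives the pH below about 6.7. In oyster extract, one primer set may make product without getting there, despite performing well on purified DNA. Counting yellow tubes would then understate that gene's prevalence.

For each gene, we will spike target-free oyster in replicate with tenfold steps from 1 to 10,000 CFU per portion, enrich, extract, and compare colour with a gel and qPCR. Wherever colour is less sensitive, we will retest that gene's negatives by qPCR in all species-positive samples before calculating prevalence.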